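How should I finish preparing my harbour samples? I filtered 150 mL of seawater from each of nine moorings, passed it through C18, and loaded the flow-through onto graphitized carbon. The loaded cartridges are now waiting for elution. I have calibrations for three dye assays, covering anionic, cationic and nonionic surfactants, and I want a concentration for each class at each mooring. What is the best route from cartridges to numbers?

Give each cartridge its own vial, run all three assays on both extracts, and add the results afterwards.

One combined vial promises more signal, but C18 mainly recovers anionics, carbon mainly recovers cationics, and mixing them undoes that separation. Anionics can hide most or all of the cationic signal, probably by pairing with cationics and blocking the dye. Cationics also inflate cobalt thiocyanate readings of nonionics, which come off both cartridges.

Elute each cartridge with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured volume of ultrapure water, about 4 mL. For each assay, calculate C = D × (A − A_blank)/m, using absorbance A, that cartridge's procedural blank, calibration slope m and any extra dilution D. Each class's seawater concentration is (C₁V₁ + C₂V₂)/150 mL, where V₁ and V₂ are your extract volumes.

Separation is incomplete, so spike a replicate of each extract with cationic standard. Poor recovery suggests masking. The evidence covers few surfactants, so measure your own recoveries in salt water, and treat cationic values as likely underestimates.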